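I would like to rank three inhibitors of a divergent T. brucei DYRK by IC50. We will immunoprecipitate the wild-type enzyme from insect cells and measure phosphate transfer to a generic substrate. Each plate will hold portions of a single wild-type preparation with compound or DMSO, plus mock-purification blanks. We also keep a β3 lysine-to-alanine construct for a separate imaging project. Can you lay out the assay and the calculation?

A standard dose-response analysis suits this design. Trouble arises when a mutant is assumed to be inactive and used to define zero. In one such trypanosome DYRK, the lysine mutant is about half active in vitro despite acting like a knockout in parasites. Your plates compare wild type with itself and take their background from mock blanks, so no mutant enters the calculation.

1. Run a short time course at a few enzyme amounts. Choose conditions under which the signal is well above the blanks and proportional to both time and enzyme.
2. Fix the ATP and substrate concentrations for all three compounds. Record them, because the IC50 of an ATP-competitive inhibitor rises with ATP.
3. Make about ten threefold dilutions of each compound, with the same final DMSO concentration in every well, including vehicle wells and blanks.
4. Keep the beads suspended while dispensing so that the wells receive equal enzyme. Set up each condition in triplicate.
5. Preincubate enzyme and compound for a fixed period, start the reactions with ATP, and stop them all after the chosen interval.
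6. Calculate percent activity as 100 × (compound signal − blank)/(vehicle signal − blank), using the mean vehicle and blank values from the same plate.
7. Fit a four-parameter logistic curve against log concentration. Inspect the residuals and both plateaus, and extend the dilution range if either plateau is poorly defined.
8. Repeat on separate days with fresh dilutions. Average the log IC50 values, and convert the mean and its confidence limits back to concentrations.

There is no need to assay the imaging construct or build other mutants for this job. Run the plates as you have designed them, and rank the three inhibitors by IC50 at your stated ATP concentration.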